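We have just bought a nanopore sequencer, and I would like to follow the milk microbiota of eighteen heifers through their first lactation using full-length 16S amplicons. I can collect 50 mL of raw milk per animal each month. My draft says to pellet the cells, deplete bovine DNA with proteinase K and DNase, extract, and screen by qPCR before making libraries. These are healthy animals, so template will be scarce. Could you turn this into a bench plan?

Your most valuable edit is to put EDTA into the milk before pelleting anything. Otherwise casein forms a clot around the cells and probably impedes the proteinase K used for depletion. A short EDTA treatment of that clot looks equivalent by calculation, but expect your screening Ct to be nearly two cycles later, or three- to fourfold less signal. That happens upstream of any sequencer.

1. Bring 45 mL milk to 30 mM EDTA by mixing in 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE.
2. Centrifuge for 20 minutes at 13,000 × g and 4 °C. Confirm that the pellet has not clotted. Take off the fat and leave 1 mL of liquid.
3. Resuspend, centrifuge for one minute at 16,000 × g, and keep the pellet in 100 µL.
4. Add 880 µL quarter-strength Ringer's and 20 µL of 20 mg/mL proteinase K. After 30 minutes at 55 °C, centrifuge for five minutes at 5,000 × g and remove the supernatant.
5. Give the pellet 10 U DNase I in 100 µL magnesium-containing buffer for 20 minutes at 37 °C, followed by 10 minutes at 85 °C.
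6. Digest for 30 minutes with lysozyme and mutanolysin and another 30 with proteinase K. Bead-beat and purify on a column. Beads alone underrepresent staphylococci and streptococci.
7. Screen by 16S qPCR against blanks. Total DNA is a poor guide, since depletion should remove about nine tenths of it.
8. Start with about 20 amplification cycles and 10 barcoding cycles, checking compatibility with your kit. Pool replicate reactions if needed, since 30 or more initial cycles skew the profile.

The evidence for early addition is narrow, and its effect on community composition is untested. Before month one, take replicate aliquots of one milk through both orders, test template dilutions for inhibition, and sequence both sets. Then hold the order fixed for the whole lactation.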